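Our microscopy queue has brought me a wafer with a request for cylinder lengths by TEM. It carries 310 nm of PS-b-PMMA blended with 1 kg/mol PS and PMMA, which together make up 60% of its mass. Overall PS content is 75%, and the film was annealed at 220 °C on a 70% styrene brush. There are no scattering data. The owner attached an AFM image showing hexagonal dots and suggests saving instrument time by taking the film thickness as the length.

A surface image of hexagonal dots can come from spheres as well as upright cylinders. The brush cannot decide it for me, because its reputation for vertical cylinders comes from neat copolymer. With this much short homopolymer, chains probably crowd the substrate and favor a continuous PS-rich layer there, so I expect any cylinders to run horizontally. That expectation has a slim evidence base. I will cut two perpendicular cross sections, stain the PS, and trace domains down to the wafer, quoting thickness as length only if continuous columns span the film.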